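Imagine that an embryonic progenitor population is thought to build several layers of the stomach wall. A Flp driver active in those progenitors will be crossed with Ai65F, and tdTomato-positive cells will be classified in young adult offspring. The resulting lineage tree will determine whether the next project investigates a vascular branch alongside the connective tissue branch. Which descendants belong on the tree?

Start with what makes a cell red. Apart from autofluorescence, the red set is the union of F, cells labeled through Flp in themselves or an ancestor, and B, cells labeled without Flp. Reading red as descent assumes that B is empty. In Ai65F stomach, B includes many blood vessels, on imaging evidence that is consistent but lacks numbers.

Reporter-only mice display B alone. Therefore, image their stomachs beside the experimental ones, matching age, reporter copies and settings, with wild-type tissue to identify autofluorescence. Populations red only with the driver belong to F. Populations red in both groups may still overlap F, so the comparison neither proves nor excludes their descent. That requires independent lineage tracing, since adult transcripts cannot establish ancestry. Also check labeling in the progenitors themselves before ruling out any dark population.

Why would vessels make tdTomato without Flp? The cause is unknown. The stop cassette might leak, but that is a guess, and the comparison works regardless.

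Pursue the vascular branch if vessels are labeled only with Flp. Otherwise, leave it off the tree until independent tracing supports it.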